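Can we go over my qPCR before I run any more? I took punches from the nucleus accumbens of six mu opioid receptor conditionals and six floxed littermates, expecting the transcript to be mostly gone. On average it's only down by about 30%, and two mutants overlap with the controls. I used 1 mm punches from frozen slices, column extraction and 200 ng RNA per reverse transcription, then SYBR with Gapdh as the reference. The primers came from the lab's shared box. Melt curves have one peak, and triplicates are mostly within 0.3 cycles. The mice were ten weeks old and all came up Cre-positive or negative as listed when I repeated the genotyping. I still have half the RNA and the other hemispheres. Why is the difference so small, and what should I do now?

My first suspect is the primers. If they sit outside the floxed exons, they can amplify a shortened transcript from the deleted allele. Your replicates and melt curves look fine, but can't reveal that. I'd work through the possibilities in this order:

1. Map the primers against your allele before using more RNA. If they miss the deletion or can't be identified, order an intron-spanning pair with at least one primer inside it. Check for 90 to 110% efficiency, then rerun with no-RT controls and a second reference such as Hprt.
2. Check what your Cre should remove. A D1 or D2 driver spares other receptor-expressing cells, so 30% could be correct. That is only half a cycle, making two overlapping mice unsurprising.
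3. Consider the dissection. A 1 mm punch can catch neighboring tissue, and mu receptor expression is patchy, so compare punch positions if you kept the slices.
4. Test for inefficient recombination, since being Cre-positive doesn't guarantee deletion. A recombined-allele PCR on accumbens DNA shows whether it happened, though not how completely.

Keep the other hemispheres frozen for sectioning. If correctly placed primers still give 30%, run RNAscope or BaseScope against the floxed region with a marker for the targeted cells. Loss confined to those cells means the knockout works, while persistent signal in them means incomplete deletion.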